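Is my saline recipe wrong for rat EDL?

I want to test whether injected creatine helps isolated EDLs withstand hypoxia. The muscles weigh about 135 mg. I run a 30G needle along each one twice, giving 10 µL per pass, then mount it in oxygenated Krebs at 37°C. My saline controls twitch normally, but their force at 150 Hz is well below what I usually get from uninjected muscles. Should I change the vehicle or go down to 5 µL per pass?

Test the needle by itself before changing either. In an EDL of this size, expect two lengthwise 30G passes to remove about three-tenths of maximal specific force with no fluid delivered at all. Your volume of saline should make no noticeable further difference, so halving it is unlikely to help.

The needle looks too thin to do this, but its width is a poor guide. One unproven explanation is that it crosses many angled fibers on its way down the muscle, and a single puncture puts a whole fiber out of action. Normal twitches fit this picture, as the weakness appears mainly at high frequencies.

Here is how to sort it out.

1. Multiply your usual uninjected maximum by 0.7. That is roughly where your saline controls should be.

2. Prepare untreated, dry-needle and saline muscles on an identical schedule, and compare them at 100–200 Hz. Use the same number, length and direction of tracks in every punctured muscle.

3. Confirm that the untreated muscles reach your normal force. The drop from untreated to dry-needle is the puncture cost, and any further drop to saline is the fluid cost. Revisit the recipe and volume if that second drop is large.

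4. If the remaining force is too low for your purposes, try one pass or shorter tracks, and repeat the controls.

5. Compare creatine with saline. A total deficit of a third or slightly more relative to uninjected muscle does not establish toxicity.

6. Take each baseline after injection and calculate retention as post-hypoxia force divided by baseline. Give absolute specific force too, since better retention can still leave a muscle weaker than an uninjected one.

The 0.7 has only a small evidence base and applies to acute tests of similar muscles, so substitute your own saline-to-untreated ratio once you have it.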